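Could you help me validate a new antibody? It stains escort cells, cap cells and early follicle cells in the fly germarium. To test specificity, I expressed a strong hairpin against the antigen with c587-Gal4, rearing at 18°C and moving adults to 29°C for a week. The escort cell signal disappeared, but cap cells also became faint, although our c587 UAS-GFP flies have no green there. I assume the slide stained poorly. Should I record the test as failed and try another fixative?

Recording a failure could mean rejecting just the pattern a specific antibody should give. RNAi driven by c587 can deplete cap cells along with escort and early follicle cells, even after rearing at 18°C. Gal4 activity too low to show GFP probably still makes enough hairpin, and expression in larval precursors may contribute.

Keep your fixative for now. Stain knockdown and driver-only ovaries together after identical temperature schedules, and find cap cells by position and shape, aided by PZ1444 if available. Judge staining quality from germ cells if they express the antigen, since they should be spared. For each cell type, subtract background and divide the knockdown intensity by that of the same type in controls. Repeat with an independent hairpin, and include unshifted flies to check for earlier depletion.

If both hairpins dim the cap cells on otherwise well-stained slides, that supports specificity. The evidence for cap cell depletion is qualitative and covers few proteins, so do not require a particular percentage drop. A stable antigen might persist there.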